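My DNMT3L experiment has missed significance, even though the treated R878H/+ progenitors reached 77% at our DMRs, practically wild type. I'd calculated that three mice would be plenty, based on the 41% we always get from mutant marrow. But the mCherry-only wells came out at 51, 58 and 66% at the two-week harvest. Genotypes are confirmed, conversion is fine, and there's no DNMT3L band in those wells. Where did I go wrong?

The slip was using fresh marrow as the baseline, because R878H/+ cells can partly remethylate during two weeks of cytokine culture with control vector alone. You planned for a 36-point gap, but your controls averaged 58%, leaving about 19 points with a control standard deviation of 7.5. Halving an effect roughly quadruples the sample needed at the same variance. Three mice is marginal for that, so DNMT3L may well have worked.

There are three explanations worth considering for the higher controls, with the first much the likeliest:

1. The cells gained methylation in culture. R878H/+ cells retain some DNMT3A activity despite the dominant-negative mutation, and cytokines probably keep the enzyme abundant. Better-methylated populations may also grow out. An earlier harvest and sorting a matched progenitor population may help, though sorting won't remove a gain within the cells themselves.
2. The starting values differed from your historical 41%, because of these particular mice, progenitor enrichment or the assay batch. Run any saved day-zero DNA alongside the harvest samples and an old 41% sample. If day zero reads near 41%, the rise happened in the dish.
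3. Transduction or sorting contributed. Untransduced wells cultured alongside the mCherry wells will reveal this, and matching viral doses keeps the comparison fair.

For the present data, check that your analysis pairs each mouse's DNMT3L and mCherry wells, provided that you split each marrow between them. Report the three differences with their mean and confidence interval. Express DNMT3L's own rescue as (treated − mCherry)/(wild type − mCherry). Don't test against the historical 41%, which would credit DNMT3L with the drift, or add mice until the result turns significant.

Before repeating, run a small time course with both vectors, saving pellets on days 0, 4, 7, 10 and 14. Choose the day with the widest consistent gap. Since treated cells are already near the wild-type ceiling at two weeks, waiting that long may simply let the controls catch up.

Then size a fresh experiment on the within-mouse differences, treating wild type minus the cultured control as the largest likely effect. For a cautious 15-point effect with a standard deviation of 8 to 10, six mice gives at least 80% power in a two-sided paired test at 0.05. Include wild-type cells cultured alongside, and fix the panel average as your primary endpoint beforehand.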